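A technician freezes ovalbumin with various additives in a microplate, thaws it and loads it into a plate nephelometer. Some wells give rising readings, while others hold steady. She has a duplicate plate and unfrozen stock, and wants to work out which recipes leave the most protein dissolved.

Time zero comes after the damage. Approximate the signal as S ≈ cfq, with c total protein concentration, f the aggregated fraction and q size-dependent scattering per unit mass. If freezing fixed f, then dS/dt ≈ cf·dq/dt. Halting growth gives zero slope even when f approaches one.

Dose cannot supply f either, since submillimolar additives help some proteins and barely rescue others.

Centrifugation removes the precipitate, leaving protein absorbance A = A₀(1 − f), where A₀ is the never-frozen value. Hence f = 1 − A/A₀. Spin the duplicates and choose recipes where f reaches zero, however their slopes rank.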